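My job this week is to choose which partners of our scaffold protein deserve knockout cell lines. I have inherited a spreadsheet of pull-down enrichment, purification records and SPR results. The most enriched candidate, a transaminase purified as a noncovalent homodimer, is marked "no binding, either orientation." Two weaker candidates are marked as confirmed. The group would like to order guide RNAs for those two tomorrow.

The rejected candidate was only tested as a dimer. Our scaffold might grab free subunits in lysate at an interface that both SPR orientations leave covered, so my shortlist must wait. I will couple the transaminase lightly, split it with 30–60 seconds of 10 mM glycine (pH 3, toward 2 if necessary), restore buffer and confirm that half the immobilized signal remains. Then I will reinject scaffold. Specific, dose-dependent binding puts it back in contention for a knockout. A blank justifies exclusion only if the signal halved.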